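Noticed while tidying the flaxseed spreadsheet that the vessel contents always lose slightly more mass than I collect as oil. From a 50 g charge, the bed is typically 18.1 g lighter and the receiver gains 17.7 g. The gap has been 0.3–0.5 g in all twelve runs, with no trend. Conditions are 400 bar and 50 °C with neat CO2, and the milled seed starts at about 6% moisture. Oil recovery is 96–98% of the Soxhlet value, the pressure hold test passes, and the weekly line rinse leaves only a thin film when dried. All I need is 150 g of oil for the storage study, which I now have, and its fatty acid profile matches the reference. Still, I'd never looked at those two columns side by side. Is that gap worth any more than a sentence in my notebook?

No, a sentence will do. The missing 0.3–0.5 g is almost certainly mostly water.

Your 50 g charge at 6% moisture holds about 3 g of water, and CO2 at 400 bar and 50 °C can dissolve a few grams of water per kilogram. It therefore dries the seed a little as it extracts the oil. After depressurisation, some of that water leaves with the vent gas, so the bed loses mass that the receiver never gains. Only 10–17% of the starting moisture has to go that way to explain the whole gap.

Your other observations support this:

- Recovery of 96–98% of the Soxhlet value shows that you are collecting nearly all the available oil.
- The passing pressure test and the thin film in the rinse argue against a leak or much oil sitting in the lines.
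- A steady gap over twelve runs is what you would expect from the same seed under the same conditions.

For the notebook, you could write: "Bed mass loss exceeded collected oil by 0.3–0.5 g per 50 g charge in all twelve runs (about 2% of the loss, no trend), attributed mainly to co-extracted water vented with the CO2, not measured directly." Keep reporting yield from the receiver mass, since the bed loss includes that water.

There is nothing to repeat, so go ahead with the storage study. If you haven't already, pool and gently mix the oil before dividing it so that every sample starts the same, and keep it cold, dark and under nitrogen until day zero, because flaxseed oil oxidises readily.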